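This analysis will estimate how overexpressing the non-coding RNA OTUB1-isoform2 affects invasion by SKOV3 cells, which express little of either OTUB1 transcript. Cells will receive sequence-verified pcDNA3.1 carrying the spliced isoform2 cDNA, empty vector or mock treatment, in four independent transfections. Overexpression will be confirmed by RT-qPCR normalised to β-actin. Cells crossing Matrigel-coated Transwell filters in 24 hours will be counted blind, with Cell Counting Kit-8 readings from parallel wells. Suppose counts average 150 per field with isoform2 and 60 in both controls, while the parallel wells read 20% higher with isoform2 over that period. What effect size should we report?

If your conclusion proved wrong despite clean controls, I would look first at whether the plasmid had also raised protein-coding OTUB1, which an isoform2 qPCR would not reveal. However, your verified insert is already spliced, so it has no ordinary route to the main transcript. It would have to induce the weakly expressed endogenous gene enough to drive invasion, and nothing here suggests that. Even then, the effect would be a downstream consequence of isoform2 overexpression. An OTUB1 immunoblot would inform the mechanism, but your estimate doesn't depend on it.

The other route is mistaking extra cells for extra invasion. Growth would need to supply 2.5 times as many cells to explain your counts, whereas the parallel wells show only 1.2 times the signal. That assay measures metabolism as a proxy for number, but it is unlikely to conceal such a large difference within 24 hours.

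Report a 2.5-fold increase in invading cells over empty vector (150 versus 60 per field, or 150% more), with mock matching the vector and a confidence interval from the four transfections. Give the 20% higher viability signal alongside it, noting that adjusting for this leaves roughly a 2.1-fold increase.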